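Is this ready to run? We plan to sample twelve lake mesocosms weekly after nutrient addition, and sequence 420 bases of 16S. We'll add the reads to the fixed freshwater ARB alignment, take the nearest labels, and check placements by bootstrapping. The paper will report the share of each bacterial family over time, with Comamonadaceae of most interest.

**Best answer:** Your check reuses the data behind the original call, so it would reproduce any error in them. Eye scans have this problem when collagen changes the light's polarization, making intact tissue look like a gap in slice after slice.

For a shared alignment to mislead in that way, the groups must be close enough for a few misplaced bases to matter. That is true of genera within Comamonadaceae. Naming those calls for realigned references, every neighbouring genus and a comparison of lengths, especially as Lhab-A2 apparently blends *Limnohabitans* with *Polaromonas* relatives.

But you are reporting families, a level at which ordinary placement is normally reliable. Both parts of Lhab-A2 count as Comamonadaceae anyway. Keep the curated alignment, sum the reads by family, and go ahead.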